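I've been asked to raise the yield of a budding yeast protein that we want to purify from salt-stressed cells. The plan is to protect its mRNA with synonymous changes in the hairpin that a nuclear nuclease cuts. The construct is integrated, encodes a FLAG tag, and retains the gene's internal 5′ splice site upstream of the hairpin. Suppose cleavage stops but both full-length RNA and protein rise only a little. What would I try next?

Protein turnover would be the usual suspect, but it wouldn't explain why the RNA also stays low.

I notice that my only evidence of protection would be the disappearance of one pathway's products. An edit puts something in as well as taking something out, and if the insertion is a signal for another pathway, losses continue where I'm not looking.

In this construct, the retained donor needs only a suitable downstream acceptor, which my codons could provide. Spliced transcripts would probably be degraded. I'd wrongly decide that cleavage hardly limits yield and discard a sound strategy.

So I'll treat the synonymous edit as a possible new 3′ splice site. I'll read it with its flanks for a pyrimidine followed by AG, particularly downstream of a plausible branch point and pyrimidine tract. I'll look for new junctions by RT-PCR, using an exosome mutant to preserve unstable products. For comparison, I'll remove a few hairpin-tip codons in frame and check that the protein remains active. I'll also disable the donor in both the original and recoded constructs. If splicing is responsible, this should help the recoded one much more, bringing it near the deletion. For purification, I'd then recode again with codons that avoid the acceptor.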